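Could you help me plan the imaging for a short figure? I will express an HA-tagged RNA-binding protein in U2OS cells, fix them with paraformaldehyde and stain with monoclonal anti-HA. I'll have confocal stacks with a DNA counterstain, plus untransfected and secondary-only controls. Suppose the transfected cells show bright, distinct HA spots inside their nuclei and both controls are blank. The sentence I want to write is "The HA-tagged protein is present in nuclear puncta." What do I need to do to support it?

Ordinary staining controls will support that sentence, and you have already planned them.

There is a case in which staining of nuclear puncta needs more work. An antibody can detect a protein elsewhere in the cell while missing it in puncta, as one p32 antibody does with an overexpressed GFP fusion, for unknown reasons. Anyone who wants to call a protein absent from puncta should therefore first test the same antibody and protocol on puncta marked by a fluorescent fusion of that protein.

Your claim, however, would rest on spots that do stain. A failure to detect protein could hide some additional puncta, but it could not create the ones you see. You have no need to build a fluorescent fusion for this figure. Proceed as follows.

1. Fix, permeabilise and stain the transfected cells and controls together, so that differences between them cannot be put down to handling.
2. Choose acquisition settings that leave the spots unsaturated, and use them for every sample.
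3. Confirm that untransfected nuclei lack the spots, which shows that the signal depends on your construct. Confirm that the secondary-only sample lacks them too.
4. Step through the stacks with the DNA channel displayed. Make sure that the spots lie within the nucleus, since a projection can make a cytoplasmic spot above it look nuclear.
5. Repeat with independent transfections, and show representative cells beside the controls at the same display settings.

Keep the wording tied to what you expressed. These images concern the tagged protein under your expression conditions. They do not tell you where the endogenous protein goes or what it binds, and your sentence claims neither.

If the spots are inside the nuclei and the controls are blank, write the sentence as it stands and finish the figure.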